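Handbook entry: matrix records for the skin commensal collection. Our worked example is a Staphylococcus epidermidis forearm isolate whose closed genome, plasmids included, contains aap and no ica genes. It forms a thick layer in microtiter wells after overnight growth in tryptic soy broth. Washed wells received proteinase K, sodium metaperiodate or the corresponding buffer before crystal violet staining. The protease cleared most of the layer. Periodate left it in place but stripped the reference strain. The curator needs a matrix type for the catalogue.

1. Establish whether the isolate could make poly-N-acetylglucosamine (PNAG). In a producer, a PNAG-dependent biofilm can survive periodate even when the reference detaches, and it may need protein too. Such isolates require a test with the PNAG-cleaving enzyme dispersin B. Some labs never see this resistance, so check for it by running both reagents on your own producers. This isolate lacks the ica genes needed to make PNAG, so the existing plate is sufficient.

2. Confirm that the buffer wells read well above the blank, because removal cannot be judged near background.

3. Subtract the blank and calculate percentage removal as 100 × (1 − treated/control). Use each reagent's own buffer as its control, since soaking and rinsing also dislodge cells.

4. Compare each loss with the scatter among replicates, so that uneven washing is not scored as sensitivity.

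5. Enter "protein-dependent, PNAG-independent" and cite the genome. The protease result shows that protein is needed, and there is no PNAG for periodate to have missed.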